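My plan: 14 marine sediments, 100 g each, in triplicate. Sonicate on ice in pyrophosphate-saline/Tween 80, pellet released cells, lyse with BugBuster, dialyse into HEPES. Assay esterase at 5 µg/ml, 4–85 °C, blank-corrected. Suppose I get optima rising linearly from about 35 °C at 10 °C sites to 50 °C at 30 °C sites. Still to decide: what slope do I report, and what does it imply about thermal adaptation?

The obvious reading is a slope of (50 − 35)/(30 − 10) = 0.75 °C of optimum per °C of site temperature, or roughly optimum = 27.5 + 0.75 × site temperature. Warmer sediments yield esterase activity that peaks at higher temperatures, as thermal adaptation predicts.

Could uneven extraction produce this? Cell release will differ between muds and sands, and detergent lysis will favour some organisms. However, recovering more or less enzyme changes the height of an activity curve without moving its peak, and all extracts are assayed at the same protein concentration. To create the trend, extraction would have to select enzymes by their thermal behaviour, and change that selection steadily with site temperature, enough to move the optimum by 15 °C across 14 sediments. Nothing here suggests such a mechanism. Every sample gets the same cold sonication, lysis and dialysis into a common buffer. A shared preference would mainly offset the whole line, while differences between sediments would more plausibly add scatter.

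For the fit, average the triplicates and use the 14 sites as the independent observations, giving a 95% confidence interval on 12 degrees of freedom. The optima sit about 25 °C above habitat temperature at the cold end and 20 °C at the warm end. That is unsurprising, since rates in a short assay keep rising until inactivation takes over. The narrowing margin is only worth interpreting if the interval excludes a slope of one.

The straightforward reading holds. Report about 0.75 °C per °C over sites at 10–30 °C, as evidence that the extractable community's esterase activity is thermally matched to its habitat. This is adaptation at the community level, which can arise through both species turnover and evolution within lineages.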